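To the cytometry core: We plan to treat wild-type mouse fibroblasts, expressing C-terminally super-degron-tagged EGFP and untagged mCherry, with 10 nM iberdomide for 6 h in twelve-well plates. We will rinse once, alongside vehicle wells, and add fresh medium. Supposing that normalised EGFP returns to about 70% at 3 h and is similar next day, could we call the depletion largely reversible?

Your claim depends on a treatment ending when its medium is removed. A drug given far beyond need may go on acting, possibly because cells retain some. With this reporter, 100 nM or more produces a rise at 3 h that falls back by 6 h, a dip your two samples would straddle.

That problem requires a large dose, however, and you are using 10 nM with wild-type mouse cereblon. This depletes the reporter almost as quickly, and allows an early recovery that is still present at 24 h.

So yes, that result would support your conclusion. Keep the single rinse and your schedule. Divide background-subtracted EGFP by mCherry, express it relative to the washed vehicle wells, and report recovery to about 70% of baseline.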